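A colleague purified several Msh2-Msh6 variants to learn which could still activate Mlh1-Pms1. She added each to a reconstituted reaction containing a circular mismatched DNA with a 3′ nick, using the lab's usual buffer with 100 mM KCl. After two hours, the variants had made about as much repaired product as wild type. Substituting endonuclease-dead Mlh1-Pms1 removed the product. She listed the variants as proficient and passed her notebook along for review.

The variants need testing at a second salt concentration before they earn that label. At 100 mM KCl, a mutant can repair like wild type despite an activation defect that is severe at 140 mM. The hidden defect still leaves repair dependent on Mlh1-Pms1, so her control cannot exclude it. Lower salt may stabilize weakened contacts, although this is unproven.

She should repeat the work as follows.

1. Calculate total salt at every stage by multiplying each addition's salt concentration by its volume, summing, and dividing by the reaction volume. Count protein storage buffers, which can add tens of millimolar, and equalize all tubes.

2. Start with 5 nM DNA and about 0.2 nM Exo1, adjusting until little repair remains without Mlh1-Pms1. Excess Exo1 can excise the long way around the circle.

3. Preincubate DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, then add the remaining proteins. This step fails with ATP but no divalent metal.

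4. Most importantly, run each variant beside wild type at both 100 and 140 mM total KCl. If wild type weakens, use the highest intermediate concentration that preserves its activity.

5. Measure nicking for thirty minutes at those same totals, omitting Exo1, RPA and polymerase. Probe the nicked strand after denaturing electrophoresis. Two hours of repair can understate a partial defect.

6. From at least three experiments, calculate (mutant − background)/(wild type − background), and report each ratio with its salt concentration.

A ratio that falls as salt rises indicates a salt-sensitive defect. If the assays disagree, raise salt in the one passed and lower it in the one failed, checking that both outcomes reverse. Evidence for 140 mM is limited, so treat it as a starting point. Variants that pass throughout still need genetic confirmation, because cells require functions that these assays may not.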